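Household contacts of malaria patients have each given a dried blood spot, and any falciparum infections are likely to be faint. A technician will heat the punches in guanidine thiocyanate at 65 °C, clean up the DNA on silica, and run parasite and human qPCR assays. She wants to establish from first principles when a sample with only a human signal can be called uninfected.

A target is detected when starting copies × fraction recovered × fraction of eluate tested exceeds the detection limit. Silence therefore implies few parasites only if parasite recovery was adequate. Human signal cannot establish that, because overnight lysis can erase sparse Plasmodium DNA while improving human yield.

So she should lyse for one hour, two at most, and purify at once. She should report "not detected" only when a low-density parasite spot extracted alongside amplifies normally. Evidence for the loss is limited, so any longer incubation needs checking by parasite Ct.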